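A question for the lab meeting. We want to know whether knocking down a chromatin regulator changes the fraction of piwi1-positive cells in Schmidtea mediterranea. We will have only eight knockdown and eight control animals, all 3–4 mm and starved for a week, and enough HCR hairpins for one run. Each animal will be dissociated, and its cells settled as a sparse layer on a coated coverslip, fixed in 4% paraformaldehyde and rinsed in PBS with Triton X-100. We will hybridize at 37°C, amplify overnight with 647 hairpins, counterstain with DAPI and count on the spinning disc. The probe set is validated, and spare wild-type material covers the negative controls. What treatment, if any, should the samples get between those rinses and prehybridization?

By the end of those rinses you will have a sparse layer of single cells, fixed and already exposed to detergent. The question is whether anything still stands between short HCR probes and an abundant cytoplasmic transcript, or would obscure the signal afterwards.

In a whole planarian, mucus, epidermis and tissue depth all get in the way, which is why those protocols include mucus removal and often proteinase K. Dissociation has removed those barriers. A protease here would mostly threaten to release RNA and lift cells off the glass. Because neoblasts are small and have little cytoplasm, they might suffer disproportionately, shifting the very fraction you want to measure.

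Bleaching is the next temptation. But pigment now sits in a minority of separate cells instead of lying over the neoblasts, and autofluorescence is usually modest in the far red. Your wild-type negative controls will show what remains, so peroxide would add a risk of damage for little benefit.

What about cold ethanol or methanol? An alcohol step is common for cells on coverslips, but its main jobs are permeabilization and storage. Triton should already have opened the membranes, and you don't need to store anything. Heat retrieval is similarly hard to justify after an ordinary short fixation, and leftover fixative should be adequately removed by the rinses.

The knockdown could reduce piwi1 per cell, pushing dim cells below your threshold. That matters for interpretation, but harsher pretreatment would not distinguish it from a real loss of neoblasts, and with one run I wouldn't introduce another source of variation between coverslips.

I would give them no further treatment. Make sure the Triton rinses total about ten minutes at 0.1%, exchange twice into 2× SSC, and go straight into prewarmed hybridization buffer. My one precaution is to handle all sixteen coverslips together, adding liquid gently at the edge and never letting them dry. I'm quite confident that probe access will be sufficient, and that extra processing is more likely to cost you cells.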